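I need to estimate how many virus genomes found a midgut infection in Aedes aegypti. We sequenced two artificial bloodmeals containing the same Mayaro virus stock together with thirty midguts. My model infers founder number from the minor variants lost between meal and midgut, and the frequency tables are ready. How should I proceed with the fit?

Your tables record copied RNA, including its damage. Blood may oxidize guanine, yielding rare G>U calls even without acoustic shearing. Their apparent loss would make your founder estimate too small.

Before fitting, compare all twelve substitution rates across meals and midguts, keeping G>U separate from C>A. Each X>Y rate is Y bases at consensus X sites divided by total depth there. If a meal alone shows excess G>U, fit against an unaffected meal or the sequenced stock. Evidence for this artifact is limited, so keep your baseline if the spectra match.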